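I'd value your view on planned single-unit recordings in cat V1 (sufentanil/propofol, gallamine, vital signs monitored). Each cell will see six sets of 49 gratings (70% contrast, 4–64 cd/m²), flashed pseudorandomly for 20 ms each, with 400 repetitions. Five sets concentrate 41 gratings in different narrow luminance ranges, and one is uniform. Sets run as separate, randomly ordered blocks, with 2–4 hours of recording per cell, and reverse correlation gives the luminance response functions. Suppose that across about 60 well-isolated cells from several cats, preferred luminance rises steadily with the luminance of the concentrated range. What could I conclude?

Let's write down what differs between two blocks besides the luminance distribution. The first thing is time. We have 49 gratings × 400 repetitions × 20 ms, or about six and a half minutes of stimulation per set, within a session lasting hours. Anaesthetic depth and excitability can certainly drift over that span. But a gain change scales a response function without moving its peak. Even if drift did move the peak, it would have to line up with the concentrated range across about 60 cells in several cats. With randomly ordered blocks, we expect it to add scatter, and it is very unlikely to produce a steady progression.

Next we have sampling density. If we simply pooled spikes into luminance bins, the range holding 41 gratings would win automatically. Here, though, each grating appears 400 times, so reverse correlation gives us a response per presentation for each one. Plotted against actual luminance, a fixed tuning curve stays in place. Sparse sampling makes some peaks less precise, but it would not carry a well-defined peak across the range.

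Finally, moving the concentrated range also moves the block's mean luminance. That difference doesn't cancel with randomisation, and the retina adapts well within a block. However, this is a route by which the effect could arise, so it limits our claim about mechanism while leaving the shift real.

So we can conclude that luminance tuning in anaesthetised cat V1 depends on the recent stimulus distribution, with preference shifting towards the prevailing luminances. We would show this with each cell's slope of preferred luminance against the centre of the concentrated range, using the uniform set as a reference. The design supports that conclusion as it stands, while leaving open whether the shift originates in cortex and whether cells follow the distribution's mean or its peak.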